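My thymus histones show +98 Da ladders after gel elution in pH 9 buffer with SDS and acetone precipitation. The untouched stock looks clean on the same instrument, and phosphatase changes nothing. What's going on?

My best bet is a covalent artifact from the acetone step, which you can avoid by precipitating with trichloroacetic acid (TCA). Under alkaline conditions acetone self-condenses to diacetone alcohol and mesityl oxide, which can react with protein to add 98 Da repeatedly. Your pH 9 eluate favors that chemistry, and lysine-rich histones offer many potential sites. The clean stock points to the workup, and phosphorylation would give +80 Da steps anyway.

The other real candidate is noncovalent sulfuric or phosphoric acid, which binds basic proteins well. Sulfate could come from the SDS or the gel's persulfate, and phosphate from buffers. Dodecyl sulfate itself would add 266 Da.

You can separate the two with these checks:

- Raise the cone voltage or in-source collision energy on your existing sample. Acid adducts should fall away readily, while a covalent ladder should largely persist and often elutes slightly later on reversed phase.
- Measure the spacing accurately. The acetone product adds 98.07 Da, against 97.97 for sulfuric and 97.98 for phosphoric acid. That is about 9 ppm on H4, so use isotopically resolved spectra or fragments.
- Put stock into elution buffer without any gel, then acetone-precipitate half at pH 9 and half after acidifying. A ladder only at pH 9 implicates the acetone reaction.

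For the next prep, add 33 µL of 100% (w/v) TCA dropwise per 100 µL of eluate. Leave on ice for 30 minutes and spin at 10,000 g for 10 minutes at 4 °C. Wash twice with 500 µL ice-cold acetone, respinning each time. These brief washes are less risky because the pellet is acidic. Air-dry, dissolve in water, and vacuum-dry before adding any basic buffer.

TCA also retains H1, which acetone precipitation can lose entirely. Compare eluate and redissolved pellet on a gel, especially H4, which may recover less well. Methanol/chloroform/water is a poor substitute because it can lose some histones badly.

If you need to keep acetone, bring the eluate to mildly acidic pH first, use fresh solvent, and check that H1 survives. Cold or a shorter incubation won't reliably prevent the ladder at pH 9. If the adducts prove noncovalent, desalt on C4 with a thorough wash and use a little more source energy.

Don't count on rescuing covalently modified samples. Start again from stock, because these adducts can obscure real histone modifications.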